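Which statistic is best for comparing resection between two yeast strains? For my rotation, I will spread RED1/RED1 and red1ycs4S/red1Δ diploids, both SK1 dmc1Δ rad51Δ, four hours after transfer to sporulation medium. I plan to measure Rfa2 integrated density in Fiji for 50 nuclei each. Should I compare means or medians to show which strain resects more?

Neither will answer that, because integrated density includes more than foci and tracks. Expect big Rfa2 clumps in DAPI-poor patches, more often in your low-Red1 diploid. They also occur frequently in rad50S, where Spo11 cuts but resection fails, so their presence is no evidence of resection.

Raise your count to at least 100 Zip1-positive nuclei per strain, which means adding a Zip1 co-stain. Score each blind as having or lacking clumps, record foci and tracks separately, and do the same for a matched rad50S strain. You could try masking clumps in Fiji and giving both intensities, but the masked number has not been validated as a measure of resection.

The statistic you want comes from a Southern blot probed for CCT6. Long resection tracts knock out restriction sites and give bands above the parental one. Calculate:

(upper bands ÷ lane total at 4 h) − (upper bands ÷ lane total at 0 h).

Measure break levels too, as reduced Red1 can lower them, and compare your strains on this value with that difference accounted for.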